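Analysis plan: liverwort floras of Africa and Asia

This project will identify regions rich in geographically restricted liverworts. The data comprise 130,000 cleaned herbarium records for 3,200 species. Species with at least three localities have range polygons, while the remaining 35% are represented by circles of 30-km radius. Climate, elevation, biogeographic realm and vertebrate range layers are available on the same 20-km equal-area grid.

Rationale. A circle around a lone specimen usually underestimates the plant's distribution. Conventional inverse-area scoring would concentrate large weights wherever bryologists have collected, creating false centers. A minimum area near the circle size would leave most of that distortion, so the correction must operate at the scale of plausible true ranges.

1. Weighting. All species will be retained and assigned w = 1/(A + c), where A is mapped area in km². The initial c will be 60,000 km², roughly twenty times the area of one circle.

2. Scoring. Weights will be summed within cells, and the highest-scoring 10% of land will be designated as centers.

3. Sensitivity. We will repeat the calculation at c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Wide spacing is essential because several small constants can agree through shared artifacts.

4. Selection. We will adopt the lowest c at which circle-sized patches around collecting localities largely disappear and compact, well-documented centers persist. Excessive values would erase the latter and approach a species count. Centers sensitive to this decision will be listed.

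5. Residual bias. Scores will be compared with smoothed specimen density. A random forest, tuned by spatial cross-validation, will predict log rarity from that density, climate, elevation, realm and vertebrate rarity. We will then predict with density fixed everywhere at its maximum and redraw the centers. Areas that drop out will be reported as sensitive to collecting effort, and new areas will be proposed for fieldwork.

Limitations. The initial constant rests on visual judgment in another group and has not been tested against true ranges, so steps 3 and 4 govern the final value. Ranges far below c receive nearly identical weights, and a lower value may be needed if many of these liverworts are truly confined to tiny areas.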